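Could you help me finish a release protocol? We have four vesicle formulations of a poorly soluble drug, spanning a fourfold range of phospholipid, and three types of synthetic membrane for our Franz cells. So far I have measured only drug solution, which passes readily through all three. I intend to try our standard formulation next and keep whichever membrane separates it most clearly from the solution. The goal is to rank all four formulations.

Please change that selection rule. A membrane that collects vesicles widens the separation, so you could be choosing the worst one. The effect can also vary with composition, which means one formulation cannot stand in for the rest.

Instead, test all four on all three membranes, with matched pores, presoaking in receptor medium and about six replicates. Whatever else gets trimmed, keep the highest phospholipid level. Your control is equally concentrated drug in the formulation solvent.

Collect samples over roughly eight hours, correct for drug withdrawn, and plot cumulative amount per area against root time. The linear region gives a rate from its slope and a lag from its squared horizontal intercept. Afterward, cut up each membrane and assay what 15 minutes of sonication in ethanol recovers.

Next, calculate each donor's rate ratios between membranes, with confidence intervals. Ratios that depend on composition, or rankings that swap, reveal interference. Eliminate any membrane combining lower rates, longer lags and more retained drug. Before adopting a survivor, look for lipid in its receptor samples, because speed alone does not establish accuracy.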